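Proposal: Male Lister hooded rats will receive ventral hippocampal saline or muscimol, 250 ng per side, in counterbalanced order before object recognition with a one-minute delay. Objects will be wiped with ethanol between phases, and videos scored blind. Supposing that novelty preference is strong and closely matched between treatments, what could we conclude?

Review: Scent marks are the obvious worry, but your cleaning covers them. More interesting is that you disturb hippocampal inhibition while inferring memory from voluntary behaviour. Weakening inhibition can provoke seizure activity and disrupt exploration, making the score ambiguous. Ventral picrotoxin at a "subconvulsive" 150 ng per side, or even 100 ng, can cause shakes and reduced sampling without aversive stress. Laboratories differ on this, so check it if you ever use that drug.

That hazard requires inhibition to be reduced, however, and muscimol activates GABA-A receptors. Your dose is also below the 500 ng at which nonspecific effects can appear.

Run the study as written, with no added seizure pilot. Compare discrimination indices directly and, if the difference is tightly bounded around zero, conclude that this ventral dose spares performance. Keep the word "ventral", because dorsal inactivation can impair recognition even at one minute.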